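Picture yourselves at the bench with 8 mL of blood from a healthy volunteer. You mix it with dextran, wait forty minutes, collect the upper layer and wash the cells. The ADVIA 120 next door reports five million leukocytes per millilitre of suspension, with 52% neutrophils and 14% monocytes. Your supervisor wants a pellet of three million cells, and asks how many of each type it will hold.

Isolated neutrophils have already lost some of their myeloperoxidase, however gently you treated them. Because this machine identifies cells by peroxidase staining, the paler neutrophils slide into its monocyte gate. So put that 52 and that 14 aside.

The baso channel looks at nuclei, and you can still trust its total. If it confirms five million per millilitre, spin down 0.6 mL. Then find the proportions without peroxidase, using a stained cytospin or lineage markers on a flow cytometer. Multiply each proportion by three million, and you have your supervisor's answer.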